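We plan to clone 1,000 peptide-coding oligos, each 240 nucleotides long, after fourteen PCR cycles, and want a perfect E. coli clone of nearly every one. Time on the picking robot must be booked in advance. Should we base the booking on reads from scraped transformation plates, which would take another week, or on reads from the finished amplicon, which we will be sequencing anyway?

Most people would worry about PCR bias, but both sets of reads come after your PCR and already include it.

What matters is that one option counts the mixture before its last selective step. Whenever members pass through a step with different success, the starting proportions stop describing what you can collect, and further sampling mostly returns the favoured ones. Selections for RNA switches show this: molecules whose folds hide the tethering site get washed away, and stay rare through round after round, however well they would work.

Your selective step is cloning, and the robot samples only its survivors. A booking based on the amplicon would probably buy fewer distinct peptides than you expect, and a second session would yield mainly duplicates.

Spend the week. Cloning can severely skew equal-length oligos that were well balanced going in, although nobody has established why. Amplicon simulations can overestimate recovery by about 10 to 45 percentage points, so allow for only half your designs until you have better data. Keep the liquid outgrowth short, scrape many more colonies than the robot will pick, and sequence their plasmids with minimal amplification. Simulate from those frequencies, entering unseen designs as zeros, and pick from saved plates of the same transformation. If the curve flattens early, order the absentees as a smaller pool.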